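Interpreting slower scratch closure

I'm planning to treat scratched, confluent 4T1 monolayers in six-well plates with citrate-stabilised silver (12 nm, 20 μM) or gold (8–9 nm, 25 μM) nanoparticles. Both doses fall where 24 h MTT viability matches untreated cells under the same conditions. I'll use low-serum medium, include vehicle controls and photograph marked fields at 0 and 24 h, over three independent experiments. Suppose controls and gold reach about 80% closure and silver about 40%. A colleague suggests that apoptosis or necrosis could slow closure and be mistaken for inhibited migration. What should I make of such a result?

You could reasonably conclude that silver nanoparticles inhibit 4T1 migration at a dose that leaves viability intact, while gold at the tested dose does not.

Your colleague's explanation would need enough cells to die or become disabled within 24 h to halve closure. Death on that scale should lower the MTT signal, and would usually show in your photographs as rounding, detachment and holes behind the wound edge. You have matched the dose, duration and conditions, and viability equals that of untreated cells. MTT can miss a small fraction of early apoptotic cells, but losing a few percent of a confluent sheet would not plausibly take closure from 80% to 40%. Low serum also limits the contribution of proliferation, and a large difference in growth would have appeared in the MTT readings.

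Report closure relative to each field's starting area, with the three experiments as your replicates and the viability data alongside. The result would be a roughly 50% reduction in closure with silver, best explained by slower migration.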